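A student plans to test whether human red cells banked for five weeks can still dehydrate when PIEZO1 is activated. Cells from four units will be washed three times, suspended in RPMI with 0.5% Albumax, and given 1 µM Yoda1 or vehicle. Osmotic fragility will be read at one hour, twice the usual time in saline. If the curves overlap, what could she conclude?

Free haemoglobin from storage might seem the main threat to a lysis assay, but the washes remove it. The weakness is that possibly sluggish cells get one chance, on a timetable made for favourable conditions. Such a test confuses speed with ability. Touch-insensitive worms, for example, stay clumped after washing and start late toward an odour, so a standard assay probably underrates their attraction.

Here saline supplies the timetable, while the medium, and perhaps storage, holds the cells back. She might announce that banking abolishes a response that has yet to emerge.

Overlap would show only that nothing was detectable at one hour. Even unbanked cells given this dose in RPMI/Albumax track vehicle for roughly 3 hours and dehydrate detectably at about 6, against 30 minutes in saline with 2 mM calcium. The difference probably reflects calcium supply. Timing in banked cells must be measured, so she should sample them alongside unbanked cells at 0.5, 3, 6 and 24 hours, each with vehicle, and include a 30-minute positive control in the calcium saline.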